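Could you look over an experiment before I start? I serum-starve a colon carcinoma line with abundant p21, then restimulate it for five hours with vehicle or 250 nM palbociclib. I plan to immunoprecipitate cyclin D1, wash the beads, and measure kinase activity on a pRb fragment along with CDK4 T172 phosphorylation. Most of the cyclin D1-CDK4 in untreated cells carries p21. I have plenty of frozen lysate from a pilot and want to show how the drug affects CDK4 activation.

A quick reading of that pull-down could label an effective dose inactive. Expect cyclin D1 precipitates to keep both T172 phosphorylation and activity, even while cellular pRb phosphorylation falls. The decrease appears in p21 precipitates.

Washing should remove the reversible drug, so the beads report what the kinase can do without it. Treatment also appears to leave active CDK4 free of p21, and a cyclin antibody captures both bound and free complexes. Your untreated composition therefore cannot make one pull-down a substitute for the other.

1. Confirm a G1 harvest time with a DNA-labeling time course. Titrate palbociclib against phospho-T826 pRb divided by total pRb in whole lysates.
2. Split every lysate among cyclin D1, cyclin D3 and p21 immunoprecipitations. Measure activity, CDK4, cyclin and p21 in each.
3. Run two-dimensional gels, where T172-phosphorylated CDK4 is the most acidic form. Calculate phosphorylated CDK4 divided by total CDK4, and activity divided by recovered CDK4. Report recovery too, since ratios conceal redistribution.
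4. Include a culture given roscovitine throughout stimulation. In p21-expressing cells, this should lower cyclin-bound T172 phosphorylation and show that you can detect a loss.
5. Deplete p21 from treated lysate, then precipitate cyclin D1 from the supernatant. Active kinase should remain there if it is p21-free.

Read the results together. If cellular phospho-pRb falls while cyclin-associated activity persists, do not raise the dose. A decrease in the p21 precipitate supports inhibition but is not specific, because CDK2 and CDK7 inhibitors cause it too.

The evidence for this pattern is qualitative and comes from one cell line, and the idea that drug binding hinders p21 association remains a hypothesis. Repeat these checks if you change the inhibitor, lengthen treatment, overexpress the complexes or move to p21-poor cells.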